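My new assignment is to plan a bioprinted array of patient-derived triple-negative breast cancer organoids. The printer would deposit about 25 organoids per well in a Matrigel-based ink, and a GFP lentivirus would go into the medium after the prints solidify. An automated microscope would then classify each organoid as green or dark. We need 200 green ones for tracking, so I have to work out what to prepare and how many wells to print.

The ink is my biggest decision. Printed or pipetted, these organoids receive almost no vector through solidified Matrigel. With an equal part of 0.5 wt% alginate microgels mixed in, about nine out of ten become green, so that is the ink I need.

The particles take three overnight steps, which means starting early. I will prepare 0.5 wt% alginate containing 0.1 wt% calcium carbonate, drip in pure acetic acid at 1:500, and stir at 1,000 rpm overnight. Next I will blend for 60 seconds, pass the material through a 100 µm strainer, and spin at 20,000g for 20 minutes. The pellet gets one night in medium with 2 mM NaOH to neutralize it, and another in medium buffered with HEPES and bicarbonate, before I pellet it again.

On printing day I will combine the packed slurry 1:1 with Matrigel at 4 °C, add the organoids, print, and allow 5–10 minutes at 37 °C for setting. I should resist adding extra alginate to adjust the ink, because 1 wt% microgels or a 2:1 slurry-to-Matrigel ratio makes the crypts of mouse intestinal organoids shorter and wider. Intestinal organoids also stall when placed deep, so I will keep my print paths close to the medium.

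Then the lentivirus goes into the medium overnight. I expect this ink to work for our cells, so the only tuning I need is a dose titration, with a vector-free well to set the microscope's threshold. A green organoid can still contain dark cells, but our tracking only requires recognizing whole organoids.

The number of wells is the target divided by the product of organoids per well and positive fraction. Taking 0.8, the lower end of the 0.8–0.9 planning range, gives 200 ÷ (25 × 0.8) = 10. I will print ten wells with the composite ink, plus those for titration.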